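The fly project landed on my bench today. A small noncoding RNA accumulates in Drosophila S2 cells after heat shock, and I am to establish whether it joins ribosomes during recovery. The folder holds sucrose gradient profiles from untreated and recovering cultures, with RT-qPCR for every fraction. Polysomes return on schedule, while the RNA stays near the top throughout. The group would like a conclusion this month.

If I wrote "does not join ribosomes" now, I might be describing what happens in my tube. Weak complexes can come apart during lysis and centrifugation while the profile looks perfect. A token dose of cross-linker could give me the same false negative.

I should plan on roughly 2% formaldehyde plus sonication. Support for that dose is thin and I can't assume it transfers to fly cells, so I'll fix recovering cultures at 0, 0.5, 1, 2 and 3%. My score is target signal at 40S and heavier divided by target signal in all fractions. I want its plateau or, failing that, the strongest dose at which cells still lyse efficiently. Losing peak sharpness is an acceptable price.

Each sample needs the equivalent of two 15 cm dishes at 80% confluence. I'll add 100 µg/mL cycloheximide for 5 minutes and maintain it afterwards. Then I'll rock the cells in serum-free medium with methanol-free formaldehyde for 10 minutes at room temperature, bring glycine to 100 mM, and promptly pellet and wash in cold PBS.

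The pellet goes into 0.5 mL of 5 mM Tris pH 7.5, 2.5 mM MgCl₂, 1.5 mM KCl, DTT and inhibitors, followed by 0.5% each of Triton X-100 and deoxycholate. Cross-linked polysomes can take sonication, so I'll use the microtip on ice, five times for 10 seconds near 30%. After a cold 10-minute clearing spin and a 0.45 µm filter, I'll load 10–50% sucrose.

Before RNA purification, each 400 µL fraction gets 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT, plus 0.4 mg proteinase K, shaking an hour each at 42°C and 55°C. Protein aliquots get 15 minutes at 95°C.

I'll place peaks by 18S rRNA and ribosomal proteins. Any known partners should follow my RNA, while eIF3 spreading from 40S or an unrelated RNA shifting would warn of indiscriminate linking. An unfixed aptamer pull-down, blotted for ribosomal proteins against a tag-only control, gives me an independent check. Even then I'll claim comigration and leave occupancy open.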